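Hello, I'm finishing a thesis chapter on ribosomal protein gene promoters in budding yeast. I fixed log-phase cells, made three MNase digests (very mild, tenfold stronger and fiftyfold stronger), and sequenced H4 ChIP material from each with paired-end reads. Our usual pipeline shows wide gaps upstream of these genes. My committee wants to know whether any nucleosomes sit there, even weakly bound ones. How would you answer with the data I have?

Build a track from just the very mild digest's fragments below 140 bp, scaled to counts per million of that subset. Go back to the raw reads if your pipeline removed them. A fragile nucleosome gets cut inside even at this dose, so it leaves a gap in nucleosome-length coverage. Merely widening the window won't show it, as its pieces are a tiny share of the library.

Next, overlay the separately normalized 140–200 bp track. You are looking for a short-fragment peak inside the gap, within 200 bp upstream of the start site.

Then make short-fragment tracks for both stronger digests, each against its own short-fragment total. A fragile particle's peak should recede, with the strongest digest's short pieces following the regular nucleosome array instead.

Before interpreting any absence, calculate mild-digest short-fragment count × 170 / mappable genome size. Aim above 1.3, and expect to miss many sites near that level.

Your H4 pull-down is what ties the signal to histones. It cannot tell the committee whether these are unwrapped nucleosomes, hexasomes or remodeling intermediates.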